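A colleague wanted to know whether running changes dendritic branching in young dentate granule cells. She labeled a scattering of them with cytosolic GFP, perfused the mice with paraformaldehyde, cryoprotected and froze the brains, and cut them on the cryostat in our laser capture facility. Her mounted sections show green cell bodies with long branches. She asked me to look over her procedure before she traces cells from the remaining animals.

Soluble reporters depend on intact membranes or fixation to stay in place. In unfixed frozen sections that are thawed and air-dried, they vanish, apparently by leaking out. Laser capture by shape then calls for a multipass transmembrane fusion, such as ChR2-YFP, which survives drying, ethanol and xylene. For somata alone, one would first pilot the existing reporter, embedding fresh and keeping sections frozen until rapid dehydration.

Her mice, however, were perfused with paraformaldehyde, so the GFP was crosslinked before anything froze. Her procedure is sound, and she should trace the remaining cells as planned.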